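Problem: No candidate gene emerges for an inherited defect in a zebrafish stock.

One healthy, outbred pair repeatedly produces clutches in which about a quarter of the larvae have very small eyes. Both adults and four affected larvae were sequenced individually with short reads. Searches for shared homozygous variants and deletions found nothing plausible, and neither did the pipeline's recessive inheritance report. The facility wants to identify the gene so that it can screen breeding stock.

Concluding that no gene carries two damaged alleles would be premature. Inheritance reports commonly require one variant called in the male and another in the female. If either adult was miscalled, the gene disappears despite correct calls in every larva. Such errors cluster around homopolymers and short repeats, and some appear as homozygous reference, so permitting blank genotypes is an incomplete fix.

To resolve this, rebuild the candidates from the offspring.

1. Switch off parental conditions and any eye-gene restriction. Keep each gene with at least two rare heterozygous coding or splice-region variants common to all four larvae. A lone homozygote beside a repeat in a variant catalog is too unreliable to exclude one.
2. Mark whether each variant was called in the male, the female, both or neither. Put pairs with one from each adult first, and hold on to pairs with an unknown origin.
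3. At each site of unknown origin, view reads from all six fish, even if the adult genotypes score highly. Check alternate allele counts, coverage, strand balance and indels nearby. An adult pattern like the larval one indicates a likely missed carrier. Scant coverage is inconclusive, and the same pattern in unrelated fish suggests an artifact. A mosaic adult is also possible.
4. Remove a pair on inheritance grounds only when reads rule it out, such as a normal adult clearly carrying both variants of a fully penetrant defect.
5. Validate the alleles and their transmission by Sanger sequencing, and check possible splice changes in larval RNA.

Expect more candidates at first, including recurrent artifacts and variants on the same chromosome copy. Alleles uncalled in the larvae will still be absent. This remedy rests on experience with one family, so its yield in fish is unknown. Counting solid shared larval variants without an adult call, separately for repetitive and other sequence, will indicate how much it matters in your stock.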